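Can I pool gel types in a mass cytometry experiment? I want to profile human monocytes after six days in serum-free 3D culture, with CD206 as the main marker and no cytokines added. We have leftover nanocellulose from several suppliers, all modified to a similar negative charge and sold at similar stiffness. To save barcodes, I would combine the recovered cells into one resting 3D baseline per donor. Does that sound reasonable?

Keep them separate, and find out which surface group each gel carries. Phosphorylated nanocellulose is no resting baseline. It makes around four fifths of monocytes CD206-positive without cytokines, much as M-CSF plus IL-4 does on plastic. Carboxylated gel gives something like two fifths and sulfated gel a quarter, although those gaps are only approximate. Pooling would give a number that depends on how many cells each gel contributed. Reading the antibodies by metal tag does not change that.

Give each preparation its own barcode. For about three donors, add untreated plastic and plastic with 50 ng/mL M-CSF from day zero plus 20 ng/mL IL-4 on day three. On day six, digest the gels in 5 mg/mL cellulase for an hour at 37 °C, count live cells and compare CD206 within each donor.

If you want cytokine-free M2-like cells, use a phosphorylated lot that gives adequate yield, clearly exceeds untreated plastic and approaches the cytokine control. For the low-CD206 baseline you describe, buy unmodified gel and confirm that it sits near untreated plastic, at about one fifth positive.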